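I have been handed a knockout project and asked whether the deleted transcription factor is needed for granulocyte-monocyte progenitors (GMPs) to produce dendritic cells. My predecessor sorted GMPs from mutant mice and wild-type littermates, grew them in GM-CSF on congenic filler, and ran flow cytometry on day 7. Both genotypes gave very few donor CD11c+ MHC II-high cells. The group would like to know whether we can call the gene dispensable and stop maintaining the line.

I cannot judge the gene until the wild type has had time to make dendritic cells. Day 7 is about the peak for monocyte-dendritic cell progenitors, but GMP-derived dendritic cells peak after the second week. Two nearly empty gates at one week are what I would expect whether or not the gene matters.

Would repeating at day 9 do? No, that is still too early. GMPs sound as though they should finish quickly, being committed, yet they seem to pass through several intermediates. More cells or more GM-CSF are unlikely to hurry them. I need a three-week experiment.

I will seed 1,000 GMPs with 50,000 congenic filler cells per well in 48-well plates, using several mice per genotype and separate wells for each date. Every three to four days I will exchange half the medium for fresh GM-CSF medium.

I will sample on days 7, 14, 17 and 21, taking floating and loosely attached cells by gentle pipetting and leaving the adherent macrophages. I expect the useful comparison around days 16–21. That expectation rests on one laboratory's cultures, so my wild-type curve must confirm it.

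For each well, I will multiply the live cell count by the donor fraction and then by the fraction of donor cells that are CD11c+ MHC II-high. Percentages alone could hide a mutant culture that is shrinking.

I will also stain CD32b, once I know our CD16/32 block does not mask it. Late wild-type dendritic cells should be mostly positive. MHC II-intermediate precursors carry it too, so they stay outside my gate, as does anything lacking the donor marker.

Then I can compare absolute yields on matching days. If the wild type rises in week three and the mutant does not, the gene matters for normal output in this system. If both rise alike, it looks dispensable here. Until then, we keep the mice.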